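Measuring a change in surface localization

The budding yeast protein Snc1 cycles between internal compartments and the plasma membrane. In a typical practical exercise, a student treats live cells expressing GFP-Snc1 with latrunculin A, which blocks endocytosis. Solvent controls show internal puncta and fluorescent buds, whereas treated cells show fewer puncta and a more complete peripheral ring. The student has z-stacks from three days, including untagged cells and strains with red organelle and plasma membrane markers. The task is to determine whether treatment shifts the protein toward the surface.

Interpretation begins with the identity of the label. Fusions to mTagBFP2 can produce false plasma membrane rings in yeast, and because these vary between experiments they can imitate a drug response. Such fusions require confirmation with another fluorescent protein. Here the label is GFP, so the standard comparison of treated and control cells is appropriate.

First, confirm that acquisition settings match and that no images are saturated. Inspect the untagged cells for autofluorescence, and use the red surface marker to verify the position of the ring.

Second, define a positive cell before scoring. Because untreated buds are already fluorescent, a useful criterion is a continuous outline around the mother cell in a central section. Apply it without knowing which sample is which.

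Third, calculate the ring fraction as positive cells divided by cells examined. Obtain one value per condition per day, and compare treatment with solvent within each day.

Fourth, identify the internal pool in control cells, using about 30 cells from each of the three replicates. A green punctum matches a red one when they occupy the same z-section and share more than half their area. For each channel, divide matched puncta by all puncta, and favor the channel with fewer puncta when brightness is unequal. Aim for over 44% with the expected organelle and under roughly 5% with unrelated ones. Late Golgi and early endosomes count as a single compartment for this purpose.

Finally, present the daily ring fractions with representative images. A consistent increase supports the conclusion that latrunculin A causes GFP-Snc1 to accumulate at the surface, as expected when delivery continues but retrieval stops. As in all tagging experiments, the measurement describes the fusion protein, which should be named in the figure legend.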